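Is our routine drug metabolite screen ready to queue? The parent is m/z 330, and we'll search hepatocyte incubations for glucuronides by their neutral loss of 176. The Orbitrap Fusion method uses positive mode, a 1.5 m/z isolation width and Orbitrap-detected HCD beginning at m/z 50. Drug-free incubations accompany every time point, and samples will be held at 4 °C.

The usual concern is mistaking cellular compounds for drug products, but your drug-free incubations cover that. I'm more interested in a search that depends on heavy ions in a scan starting very low. Stretching a measurement over a wide span can cost sensitivity at one end, and software treats whatever goes undetected as absent.

Your direct glucuronide, at 506, is flagged only if its fragment at 330 appears. If that fades, you could wrongly dismiss a clearance route.

Fusion HCD scans can lose sensitivity above about five times their first mass, or 250 in your method, probably because the whole span isn't transmitted well. Reports conflict, so hold the queue for one check. Run a glucuronide standard of similar mass at starts of 50, 70, 85 and 100, with identical collision energy and filling. If the heavy fragment gains absolute intensity, move the screen to about 85, and gather lighter diagnostic ions in another injection.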